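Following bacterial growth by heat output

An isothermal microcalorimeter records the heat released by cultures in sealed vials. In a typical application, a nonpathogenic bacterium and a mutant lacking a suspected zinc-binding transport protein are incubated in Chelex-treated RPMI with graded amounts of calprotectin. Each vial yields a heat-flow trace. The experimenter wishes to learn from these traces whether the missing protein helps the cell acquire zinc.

Heat reports activity without identifying what restricts it. Because calprotectin sequesters manganese together with zinc, a medium poor in both can flatten the parent's trace as much as the mutant's. Greater instrument sensitivity cannot recover a growth difference that never developed. The decisive choice is to supply surplus manganese throughout the principal dose series while withholding zinc.

**Medium.** Restore CaCl₂ to 0.1 mM, MgSO₄ to 1 mM and FeSO₄ to 10 µM. Include manganese at a final vial concentration of 25 µM. To verify the surplus, divide the highest calprotectin dose in µg/mL by 24. A range of 0–400 µg/mL removes at most about 17 µM.

**Loading.** Fill vials with four-fifths medium and one-fifth protein solution, buffered with 20 mM Tris (pH 7.5), 100 mM NaCl, 10 mM β-mercaptoethanol and 3 mM CaCl₂. Condition overnight cultures for one hour after a 1:20 dilution in unsupplemented Chelex-treated RPMI, then seed at 1:50. Prepare three control series, receiving neither metal, 25 µM zinc alone, or both metals.

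**Reading.** Examine the traces first. Express cumulative heat near 10–12 hours as a fraction of that from the same strain and medium without calprotectin, reading earlier if oxygen runs short. Withhold an IC50 unless the fit converges. Introduce minimal zinc only when a strain cannot grow in protein-free, manganese-supplemented vials.

**Interpretation.** Defective uptake should reduce the mutant's heat relative to the parent's with manganese alone, and zinc should restore it. Restoration is inconclusive by itself, as surplus zinc also blocks calprotectin's manganese site. Seek confirmation through TPEN sensitivity at roughly 10–25 µM in rich medium, with zinc rescue and complementation.

**Limits.** These conditions are unsuitable for studying manganese acquisition or overall calprotectin potency. They have been little tested, and outcomes elsewhere are mixed. Establish manganese tolerance, dose range and timing in a preliminary run.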